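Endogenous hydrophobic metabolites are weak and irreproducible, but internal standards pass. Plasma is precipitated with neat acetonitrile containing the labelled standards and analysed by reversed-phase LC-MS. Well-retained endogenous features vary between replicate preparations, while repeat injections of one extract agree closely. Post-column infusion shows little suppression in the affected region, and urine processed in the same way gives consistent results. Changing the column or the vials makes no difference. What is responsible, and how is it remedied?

The likeliest cause is coprecipitation of protein-bound metabolites. Fatty acids, lysophospholipids, long-chain acylcarnitines and similar compounds travel on albumin or lipoproteins. Neat acetonitrile collapses these proteins into dense clumps, trapping a fraction that varies with mixing. The labelled standards pass because they start in the solvent and never equilibrate with the proteins.

The other observations fit: repeat injections clear the instrument, infusion argues against suppression, and urine contains almost no protein.

The remedy is to change the extraction:

- Bring the plasma to 1% formic acid before precipitation, which probably releases bound compounds. Vortex 50 µL with 5.6 µL of 10% aqueous formic acid, keep on ice for a short, fixed time, then add 220 µL cold acetonitrile. Less acid falls short, and acidifying the finished extract or mobile phase is no substitute.
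- Alternatively, replace acetonitrile with methanol, which gives a finer precipitate and releases bound compounds better than neat acetonitrile. Use 200 µL per 50 µL plasma.
- Vortex each tube immediately, shake for 5 to 10 minutes, hold at −20 °C for 30 minutes and centrifuge at about 15,000 g for 10 minutes.
- Add representative hydrophobic labelled standards to the plasma in a small volume, 15 to 30 minutes before any acid or solvent, so that they bind and report losses realistically.

To confirm, prepare six replicates of one plasma pool by the current and new methods and compare absolute endogenous peak areas and CVs. Acid should give larger peaks in both polarities and tighter replicates mainly in positive mode, but check amino acids and acid-labile targets, which can lose signal. Methanol should give larger, tighter late peaks, with less change in the early ones. Re-extracting the original acetonitrile pellets with methanol provides a direct check: recovering substantially more than the residual liquid could account for shows where the missing material went.

If recovery remains poor, particularly for triglycerides and cholesteryl esters, which dissolve poorly in both solvents, use isopropanol at 4:1 or 1:1 butanol and methanol at 10:1. An MTBE extraction is the fallback for full lipid coverage. If the method includes drying, also make sure that the reconstitution solvent is strong enough to redissolve these compounds.

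Better extraction brings more phospholipid onto the column, so add a strong wash and recheck suppression. Monitor endogenous features in separately prepared pooled QCs from now on, and re-extract the whole study, including blanks and QCs, by one method, since normalising to the existing standards cannot correct this loss.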